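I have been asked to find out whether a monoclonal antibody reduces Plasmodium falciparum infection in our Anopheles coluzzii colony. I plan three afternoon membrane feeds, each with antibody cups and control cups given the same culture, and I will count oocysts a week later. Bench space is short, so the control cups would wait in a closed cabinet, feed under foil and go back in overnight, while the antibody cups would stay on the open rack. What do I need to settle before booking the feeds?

Normally I would feed everyone at once, keep only engorged females and call the groups comparable, but that leaves my controls alone in the dark. A. coluzzii kept in dark enclosures before, during and after a P. falciparum feed are infected more often and carry more oocysts than those under standard lighting. This happens at the same feeding time, with no detectable difference in meal size. My layout is therefore confounded, and a useless antibody could seem to block transmission.

Which stage matters is unknown, so both groups need the same containers and lighting while waiting, feeding and recovering. If I need two shelves, each will hold both groups.

Ordinary lighting will do if the controls are infected well enough to reveal a reduction. If they are too weakly infected, every group gets three hours of darkness beforehand, foil during feeding and about 18 hours in an opaque box, then the normal 12 hours light and 12 hours dark. Some feeds can still be weak that way. For now, I will clear enough rack space for all the cups.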